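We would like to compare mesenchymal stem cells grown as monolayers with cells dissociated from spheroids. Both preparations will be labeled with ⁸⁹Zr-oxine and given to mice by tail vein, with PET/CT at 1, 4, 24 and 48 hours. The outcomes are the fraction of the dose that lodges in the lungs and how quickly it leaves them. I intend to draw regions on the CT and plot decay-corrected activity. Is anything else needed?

The usual approach is to scan and read radioactivity as cells, and its flaw is that some ⁸⁹Zr escapes, circulates and collects in the skeleton. That exaggerates bone homing and persistence in blood. Studies of either need deferoxamine throughout imaging, together with an unchelated comparison group.

Both of your outcomes, however, are in the lungs. Scanning without a chelator is adequate for following these cells as they lodge there and clear, so your plan fits the question and the mice can be spared repeated intramuscular injections.

Measure each syringe before and after injection to get the delivered activity. Outline the lungs on CT in the same way for every animal, correct all readings for decay to the time of injection, and divide lung activity by delivered activity. Use the one-hour value for initial lodging, and express later values as fractions of it to describe clearance. Any knee or spine signal that appears is outside this analysis and should not be called homing.

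Go ahead without deferoxamine, and compare the two preparations on their lung curves.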